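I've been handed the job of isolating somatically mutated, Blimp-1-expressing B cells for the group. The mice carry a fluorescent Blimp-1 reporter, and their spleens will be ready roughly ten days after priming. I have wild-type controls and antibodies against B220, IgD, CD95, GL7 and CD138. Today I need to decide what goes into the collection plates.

I must judge GL7 and reporter brightness together, on one plot of all B220-positive, IgD-low, CD95-positive cells. My habit would be to demand high GL7 first, but cells seem to give up that marker on the way to becoming plasma cells. I'd be throwing away some of my targets.

Could I just ignore GL7? No, because it tells me which dim cells are worth having. Dim cells with GL7 are mutated, while dim cells without it are mostly germline. Bright cells in this gate are mutated either way. So I'll collect GL7-positive dim, GL7-positive bright and GL7-low or negative bright cells.

Wild-type germinal center cells will fix my detection threshold, and the appearance of CD138 will suggest where bright begins. The conventional B220-intermediate, CD138-positive population stays out, being largely unmutated so soon after priming. I'll index-sort straight into PCR plates so I can revisit borderline events.

The evidence is thin, particularly for the dim cells I'm discarding. I'll sequence some rejects too, with follicular cells as background, since checking only what I keep can't reveal what I missed.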